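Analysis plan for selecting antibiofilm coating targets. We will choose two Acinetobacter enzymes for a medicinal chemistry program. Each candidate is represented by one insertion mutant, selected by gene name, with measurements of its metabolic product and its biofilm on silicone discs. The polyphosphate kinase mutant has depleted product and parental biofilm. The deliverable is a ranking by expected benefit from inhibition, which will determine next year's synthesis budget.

Such data can arise when one paralog supplies the bulk product and another controls the phenotype, as PPK1B and PPK1A respectively do in A. baumannii. Ranking single knockouts could therefore discard a useful family.

We will find every copy by protein similarity and measure product and biofilm in each mutant, retaining those with normal product. If none affects biofilm, we will test combined mutants. Families will be ranked on complemented biofilm defects, and incompletely covered families marked unresolved. Because findings across laboratories are mixed, we will verify isoform roles in our strain.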